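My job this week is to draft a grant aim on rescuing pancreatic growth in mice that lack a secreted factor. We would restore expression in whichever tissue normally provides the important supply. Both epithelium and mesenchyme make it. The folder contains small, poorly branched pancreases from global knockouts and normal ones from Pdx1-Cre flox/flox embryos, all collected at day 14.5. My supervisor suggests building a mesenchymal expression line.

Choosing mesenchyme assumes that the epithelial supply was really removed, and I see no measurement of that. Pdx1-Cre acts early, but any cells it spared might secrete enough for normal growth. I could be building the wrong mouse.

I will make the aim start with an in situ probe inside the floxed exon, applied while the epithelium grows and branches. A Cre reporter would not answer this. In parallel, I will use Ptf1a-Cre as an independent driver, with Cre-only controls. Its somewhat later onset does not prevent it from revealing something missed. I will score the global knockout's traits at several stages and count affected embryos. If the lines disagree, I will compare where and how thoroughly they delete. Evidence from other labs is mixed, so I must check ours without presuming failure.

The preliminary results will say: "We detected no defect in Pdx1-Cre flox/flox embryos at day 14.5, which does not exclude an epithelial requirement." I will commit to a rescue tissue after those checks.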